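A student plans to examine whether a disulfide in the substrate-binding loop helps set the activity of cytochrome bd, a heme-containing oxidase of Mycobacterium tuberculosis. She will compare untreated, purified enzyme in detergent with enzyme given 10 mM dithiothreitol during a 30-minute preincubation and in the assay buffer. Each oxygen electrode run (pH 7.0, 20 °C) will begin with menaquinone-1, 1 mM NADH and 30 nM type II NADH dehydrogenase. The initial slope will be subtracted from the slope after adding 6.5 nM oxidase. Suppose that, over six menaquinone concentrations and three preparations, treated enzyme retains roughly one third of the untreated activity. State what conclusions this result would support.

The dehydrogenase keeps menaquinone reduced, and subtracting the initial slope removes oxygen consumption from autoxidation of menaquinol and dithiothreitol. The remaining rate reports the oxidase, and a threefold drop across six concentrations and three preparations is a substantial, reproducible effect.

Could dithiothreitol be acting somewhere other than the disulfide? It would have to starve the oxidase of quinol or damage its catalytic centre. However, it reduces quinones, so it would tend to add to the quinol supply, and the dehydrogenase uses a flavin with no catalytic disulfide to break. The hemes are reduced in every normal turnover, and millimolar dithiothreitol is a routine electron source in cytochrome bd assays. Neither route is a likely cause of a two-thirds loss, whereas an accessible disulfide is an expected target.

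The result therefore supports the conclusion that the enzyme is sensitive to thiol reduction, most plausibly at the loop disulfide. The intact bond appears to be needed for full menaquinol oxidation, with reduction lowering activity about threefold under these conditions.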